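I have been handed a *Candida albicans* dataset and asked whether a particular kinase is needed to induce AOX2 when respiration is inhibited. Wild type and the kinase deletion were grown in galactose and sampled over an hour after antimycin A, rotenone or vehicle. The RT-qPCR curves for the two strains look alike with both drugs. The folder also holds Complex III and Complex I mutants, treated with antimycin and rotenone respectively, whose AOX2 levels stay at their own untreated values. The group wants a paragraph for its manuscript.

A mutant that keeps its response can mislead me when the compound reaches the promoter by some route besides its known target. Cyanide does this at AOX2. Most of its effect runs through Zcf2, which hides how much Rtg3 matters for the respiratory signal. If these were cyanide data alone, I could say nothing general about respiratory inhibition.

Here, though, two unrelated inhibitors agree, and each stops inducing when its target complex is missing. The induction is on target, so I can read the kinase deletion in the ordinary way.

First, I will check that the reference transcripts are stable and that the replicates agree. Then I will normalize AOX2 and convert the values to linear expression, using one calibrator for every sample. Setting each strain's baseline to one would hide any difference in starting level.

Second, I will subtract the matched vehicle value from each treated value, for each strain and time point.

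Third, I will calculate the retained response for each drug as (mutant treated − mutant untreated)/(wild type treated − wild type untreated). I will do this where the wild type is clearly induced, because a small denominator makes the ratio unstable.

Fourth, I will plot the complete curves with individual biological replicates. Antimycin induction in galactose rises within about 15 minutes and falls after about 30, so I want to compare the rise and the peak as well as the endpoint.

Finally, I will report retention with its uncertainty. If it is close to one for both drugs, as the curves suggest, I will write that the kinase is not required for AOX2 induction by respiratory inhibition under these conditions. The complex mutants can go in a supporting panel. I have no reason to request more inhibitors or a ZCF2 deletion, and I can start the analysis today.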